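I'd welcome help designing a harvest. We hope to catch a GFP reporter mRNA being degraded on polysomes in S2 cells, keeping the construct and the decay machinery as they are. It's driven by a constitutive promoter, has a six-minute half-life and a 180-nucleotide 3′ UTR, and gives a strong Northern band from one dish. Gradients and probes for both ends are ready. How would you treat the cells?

With such an unstable message people generally fear having too little RNA, but your strong band answers that.

Think instead about how that band is sustained. Anything that turns over rapidly yet stays abundant is being rapidly restocked, and the fresh stock tends to outnumber whatever is midway through disposal. Your promoter will keep filling the polysomes with intact GFP mRNA, so simply freezing ribosomes could leave you believing that they carry no fragments.

I'd spend some of your signal on contrast. Turn transcription off for one half-life, allowing existing messages to start decaying unreplaced, and then trap the ribosomes. Sixteen minutes before harvest, add actinomycin D to 5 µg/mL. Six minutes later, add emetine to 100 µg/mL in the same medium. Look in the polysome fractions for shorter RNAs that only the 3′ probe detects. The timing rests mostly on one reporter, so also try a three-minute gap and no actinomycin D, and take the best fragment-to-intact ratio that you can comfortably detect.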